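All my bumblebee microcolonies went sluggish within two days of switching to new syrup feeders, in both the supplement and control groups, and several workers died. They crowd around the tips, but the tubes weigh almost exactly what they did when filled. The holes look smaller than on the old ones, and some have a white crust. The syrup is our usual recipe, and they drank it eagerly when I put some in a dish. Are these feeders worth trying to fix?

Yes, they are probably worth fixing, but get the bees off them today. The unchanged weights and eager drinking from a dish mean they are starving, most likely because the holes are too small and dried sugar has plugged them.

Put the old feeders back, or give every colony a shallow dish of its assigned syrup with pebbles or a cotton wick to prevent drowning. Place drops right beside the weakest workers. Then try this on a few new feeders:

- Soak off the crust in warm water. Cleaning alone is unlikely to last.
- Enlarge the holes to match the old ones, using a drill bit that just fits an old hole, and remove any burrs.
- Fill and mount them as usual, then touch the holes with tissue. It should wet readily, with an occasional bubble rising in the tube.
- Test them with spare workers for 48 hours, weighing daily alongside a feeder without bees to distinguish drinking from leakage. Check within a few hours that they are feeding.

If they still clog or start dripping, stay with the old design.

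Survivors should perk up within hours, but two days of starvation can affect egg laying, brood and gut microbes. Record the episode and restart with fresh microcolonies if those or survival are your endpoints.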